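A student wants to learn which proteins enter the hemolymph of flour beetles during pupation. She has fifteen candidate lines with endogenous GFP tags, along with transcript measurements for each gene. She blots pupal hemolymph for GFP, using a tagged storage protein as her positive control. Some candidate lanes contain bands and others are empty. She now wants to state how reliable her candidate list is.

**1. Why is the usual approach, counting bands once one control works, misleading?**

It treats assay failures as wrong candidates. Disturbed secretion, tag removal and background can conceal perhaps half or more of circulating proteins. Evidence for that size is sparse, so she must measure it in beetles.

**2. How should she measure it?**

She should identically process five or more similarly tagged, known hemolymph proteins of varied abundance, size and processing. In every line, she counts only reproducible, correctly sized bands absent from untagged beetles and exceeding leakage from an intracellular GFP line. Sensitivity, s, is controls detected divided by all controls tested, reported with a Wilson interval. The false-negative rate is 1 − s.

**3. What can she then conclude?**

A perfect list predicts 15 × s detections, or nine if s were 0.6. A similar count fits a reliable list, while far fewer suggests false candidates or easier controls. Empty lanes remain inconclusive even with abundant transcripts. A Mann–Whitney test can check whether expression differs between detected and missed lines.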